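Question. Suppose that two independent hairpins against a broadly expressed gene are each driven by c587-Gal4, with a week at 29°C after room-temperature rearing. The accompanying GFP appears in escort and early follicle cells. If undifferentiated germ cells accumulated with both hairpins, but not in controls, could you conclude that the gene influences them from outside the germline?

Model answer. Yes. The argument assumes that unlabelled cells escape knockdown, which invites caution, since a reporter can miss activity too weak to make it visible. That is probably why c587 RNAi depletes cap cells without lighting them up.

However, such hidden knockdown requires the driver to work in the cells concerned. The claim here concerns germ cells, and c587 is a somatic driver that leaves their protein intact. Its unseen territory, the cap cells, is also outside the germline. The ordinary reading therefore holds, with the two hairpins supporting specificity. Report that the gene is required in somatic cells for normal germ cell differentiation.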